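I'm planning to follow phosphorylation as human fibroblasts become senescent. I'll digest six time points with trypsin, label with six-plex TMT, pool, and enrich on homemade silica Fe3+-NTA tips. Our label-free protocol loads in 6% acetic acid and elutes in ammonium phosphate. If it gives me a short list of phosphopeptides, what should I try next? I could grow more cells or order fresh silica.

Before doing either, notice that your protocol earned its reputation on bare molecules, and you will be giving it modified ones. An added group brings its own bulk, charge or greasiness, and can weaken an interaction even when the part that binds is intact.

Peptide engineers meet this when a FLAG detection tag stops the enzyme ProcM from closing a ring in its substrate, possibly because of the tag's dense charge. A sound enzyme then looks dead. Your tips could be blamed just as unfairly, and extra cells would feed the same loss.

TMT leaves phosphates untouched, yet labelled phosphopeptides tend to escape Fe3+-NTA in 6% acetic acid. So change the loading buffer first. Dilute 250 µL of glacial acetic acid to 50 mL with water, giving 0.5% at about pH 3. This improves recovery, perhaps because less acid competes for the iron. Equilibrate and load in it, wash with 1% trifluoroacetic acid in 80% acetonitrile, then rinse with the loading buffer. Split a labelled pilot between the two loading conditions, and re-enrich each desalted flow-through in the mild buffer to see what escaped.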